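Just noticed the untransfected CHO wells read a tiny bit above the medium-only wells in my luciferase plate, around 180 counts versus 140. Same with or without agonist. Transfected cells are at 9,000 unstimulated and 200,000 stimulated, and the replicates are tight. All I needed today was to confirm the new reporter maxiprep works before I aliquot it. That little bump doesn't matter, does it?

No, it doesn't matter. Wells with cells often read slightly above medium alone, and 40 counts is less than half a percent of your unstimulated signal. You have about 22-fold induction with tight replicates whichever blank you subtract, so the maxiprep works. Go ahead and aliquot it.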